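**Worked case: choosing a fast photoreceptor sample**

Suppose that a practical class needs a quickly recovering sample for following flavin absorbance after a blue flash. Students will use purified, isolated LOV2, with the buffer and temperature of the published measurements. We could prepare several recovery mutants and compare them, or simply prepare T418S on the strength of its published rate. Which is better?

Recovery depends on temperature, but that already matches the published conditions.

Picking a substitution for one effect invites trouble when the same residue supports another. In phospholipase D1, an alanine meant only to prevent phosphorylation reportedly abolishes resting activity too, for unknown reasons. In LOV2-caged enzymes, recovery mutations can raise dark activity, perhaps by weakening the restraining fold, and can change deactivation much less than expected. Reports are mixed, so builders of fusions should check both.

Those problems require an attached enzyme whose activity the domain must control. This sample has none. The students will measure recovery of the isolated domain, the very property that was published.

Take the second way. Prepare T418S alone, flash it, and fit the return of absorbance near 450 nm to an exponential, expecting recovery roughly fourteen times faster than wild type.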